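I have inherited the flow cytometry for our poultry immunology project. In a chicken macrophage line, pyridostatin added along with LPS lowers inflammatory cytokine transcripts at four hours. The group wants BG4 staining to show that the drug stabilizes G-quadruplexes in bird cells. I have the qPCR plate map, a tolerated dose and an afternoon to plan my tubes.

A ligand's BG4 increase can vanish when macrophages meet LPS beforehand or at the same time, even though co-treatment keeps cytokines down. Flow cytometry is vulnerable too, so copying the plate map could mislead me.

My deciding tubes will hold unstimulated cells given pyridostatin or vehicle, at our dose for four hours. I will look for a drug-to-vehicle ratio of mean fluorescence above one in three independent runs. Since the evidence comes from one mouse line, I will also pilot both tubes with LPS to see how chicken cells behave.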